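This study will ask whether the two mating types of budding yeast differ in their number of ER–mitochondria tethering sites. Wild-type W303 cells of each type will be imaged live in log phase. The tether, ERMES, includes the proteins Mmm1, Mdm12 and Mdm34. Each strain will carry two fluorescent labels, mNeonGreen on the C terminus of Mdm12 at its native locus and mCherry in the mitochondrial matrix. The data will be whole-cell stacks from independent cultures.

We will count the Mdm12 foci in each whole cell and treat them as ERMES sites. Misidentification is a concern when Mmm1 carries the C-terminal tag, because about a quarter of such W303 cells have foci away from mitochondria that lack detectable partners. Our tag is on Mdm12, whose foci stay on mitochondria and coincide with partner subunits in log-phase, wild-type W303. No additional validation is therefore needed. We will average the counts within each culture and report the difference between mating types with its confidence interval.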